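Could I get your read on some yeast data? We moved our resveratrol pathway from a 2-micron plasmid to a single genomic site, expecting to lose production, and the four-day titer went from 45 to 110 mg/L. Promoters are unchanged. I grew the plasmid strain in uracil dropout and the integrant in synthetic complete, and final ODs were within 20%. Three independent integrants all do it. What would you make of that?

I'd believe it. Three independent integrants make a lucky mutation unlikely, and one stable copy can beat a 2-micron plasmid. The media differ, though, so you can't yet credit integration for the whole gain. I'd consider these explanations, in order:

1. Many plasmid cells may not be producing. Copy number varies widely, and cells that lose or rearrange a costly plasmid accumulate even in dropout medium. Plate day-four cells on YPD, replica plate onto dropout, and check a few retained plasmids for recombination between repeated promoters or terminators.
2. High copy number may be counterproductive. Excess enzyme can misfold or unbalance the pathway without much changing final OD. A CEN version would test this.
3. Uracil supply or another difference between the mixes may matter. Compare their tyrosine and phenylalanine contents, since these feed the pathway.

The quickest comparison is to grow the plasmid strain and the integrant in the same dropout batch, giving the integrant an empty URA3 vector if it needs one. Run triplicates with and without added uracil, and measure resveratrol and p-coumarate daily. If the gap survives in matched medium, it comes from the construct.

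Either way, I'd carry on with the integrant. If p-coumarate accumulates, add another stilbene synthase copy or improve malonyl-CoA supply. If it doesn't, work on the ammonia lyase step and aromatic precursor supply.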